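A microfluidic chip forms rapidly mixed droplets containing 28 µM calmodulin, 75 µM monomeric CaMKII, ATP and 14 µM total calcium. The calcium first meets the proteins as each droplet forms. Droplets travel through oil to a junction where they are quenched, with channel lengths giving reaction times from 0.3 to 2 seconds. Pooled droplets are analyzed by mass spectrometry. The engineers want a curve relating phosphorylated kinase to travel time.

Each droplet is a closed vessel, so free calcium c obeys

c = 14 µM − Σ(n + m)X(n,m),

where X counts all calmodulin with n N-lobe ions and m C-lobe ions, each from zero to two. Fully loaded forms therefore cannot exceed 3.5 µM.

Phosphate accumulates according to the states occupied during transit. The N-lobe exchanges calcium rapidly while the C-lobe fills slowly, so simultaneous filling should be rare. Substituting an equilibrium value for fully loaded calmodulin can inflate the curve around a hundredfold, dwarfing the severalfold loss from forbidding other states to bind kinase.

Consequently, give every calcium step a flux, J = kon·c·[before] − koff·[after], and add kinase binding for all nine states. Each species changes by inflow minus outflow. Require both routes around each binding cycle to give the same overall affinity.

Let occupied subunits pair, then integrate dP/dt = Σ k(s)[pair(s)] to each travel time, where P is phosphorylated kinase and s is loading state. Use about 1 per second for full loading and 0.05 to 0.1 for one full lobe.

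The size of the inflation rests on modeling alone, so test both curves against the droplet measurements.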